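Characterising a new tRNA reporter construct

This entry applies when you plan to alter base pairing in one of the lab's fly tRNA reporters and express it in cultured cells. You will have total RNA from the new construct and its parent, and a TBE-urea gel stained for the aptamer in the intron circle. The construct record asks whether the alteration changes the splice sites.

1. Write out both expected circles, assuming unchanged cuts. An insertion inside the intron adds length without altering the junction.

2. Record band positions as migration only. A helix extension in the Broccoli leucine reporter slows the circle with its junction unchanged. That evidence covers one mutant, and yours may really move a cut.

3. Reverse transcribe the parent and any shifted construct, then amplify with divergent primers to capture the junction. A ladder spaced by the circle's length supports circularity.

4. Sequence the products and align each to its own precursor. Extra exon bases or missing intron bases show altered boundaries.

5. Test both bands of any doublet, because a bulk read may come from just one. Try excision and separate sequencing first. Agreement doesn't prove two intact circles, as a nicked circle or carry-over reads the same.

6. Complete the record from the sequences. Map the boundaries if junctions differ. If junctions and predicted lengths both match, enter the shift as unexplained, with no splice-site change detected.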